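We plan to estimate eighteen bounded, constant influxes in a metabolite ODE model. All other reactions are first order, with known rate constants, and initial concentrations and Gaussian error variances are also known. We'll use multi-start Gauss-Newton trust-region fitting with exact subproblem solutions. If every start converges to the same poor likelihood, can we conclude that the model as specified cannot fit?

Ordinarily I would question the optimizer first. Exact steps can reach good fits less often per gradient evaluation than steps in the gradient–Newton plane, probably because they track mistakes in the estimated curvature more closely. Findings conflict across groups, so for nonlinear fits you should try both.

That explanation needs a Hessian with mistakes in it. Your concentrations depend linearly on the unknown influxes, so the objective is a convex quadratic and Gauss-Newton gives its true Hessian. Every minimum is global, even if some influxes are unidentifiable.

So yes, converged runs would show that no influxes within your bounds fit better. Go ahead with the exact solver.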